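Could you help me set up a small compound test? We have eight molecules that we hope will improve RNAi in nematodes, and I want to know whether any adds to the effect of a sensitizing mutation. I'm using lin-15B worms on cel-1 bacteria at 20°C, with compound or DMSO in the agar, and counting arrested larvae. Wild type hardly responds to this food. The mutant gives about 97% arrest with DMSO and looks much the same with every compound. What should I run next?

First lower the DMSO baseline, using small steps. Your worms may be barely past the arrest threshold, so swapping a third of the food for vector could let nearly all of them grow. Jumping to quarter strength could hide a real enhancer.

Blend equally dense cultures to give 100%, 85%, 75%, 67% and 50% cel-1. This range has little data behind it, so check it on DMSO plates. Take the richest blend giving about 5–20% arrest, which leaves ample room for improvement. Then test compounds and DMSO together, each with vector-only plates to reveal toxicity.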